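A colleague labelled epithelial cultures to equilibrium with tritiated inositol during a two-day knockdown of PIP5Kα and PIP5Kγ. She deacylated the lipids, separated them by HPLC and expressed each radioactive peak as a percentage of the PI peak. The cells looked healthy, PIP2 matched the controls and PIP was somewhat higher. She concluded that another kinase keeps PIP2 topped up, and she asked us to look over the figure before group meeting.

Establish first whether PI itself held steady. This double knockdown can lower PI in viable cells, although how widely that happens is unknown. Compare recovery-corrected PI counts between identically seeded cultures within each experiment, using parallel cell counts to check input. Keep the percentages only if the confidence interval excludes a shift that would change the conclusion.

Whatever the detector, the fold change in PIP2/PI equals the fold change in PIP2 per cell divided by that in PI per cell. If both lipids drop by a quarter, PIP2 looks untouched and constant PIP appears a third higher.

If PI moved, express recovery-corrected counts per cell or per unit protein. These measures may be too noisy. Take their coefficient of variation (CV) from controls, and allow about 16 × (CV/d)² cultures per group to detect a fractional change d with 80% power.

Without that precision, she should label the result undetermined and try a 30-minute pan-PIP5K inhibitor dose series, rechecking PI and confirming with a second compound. The figure cannot yet support compensation.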